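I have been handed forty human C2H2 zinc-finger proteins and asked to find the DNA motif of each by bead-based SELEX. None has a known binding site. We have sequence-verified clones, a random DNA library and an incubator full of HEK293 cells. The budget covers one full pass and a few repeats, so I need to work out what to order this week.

My instinct is to use the HEK293 cells, but being the native host does not make them the best source. I will express the proteins in wheat germ extract, where I can expect motifs for roughly half, against about one in six from lysate and one in ten from E. coli-based translation. Those odds are approximate, so I will check them with matched constructs in one batch. I will judge each preparation by reproducible motif enrichment, because good fluorescence and a clean blot only tell me that protein was made.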